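Having the right parts in place does not ensure that a system completes its task. A designed helical protein may carry the correct binding motif and stay folded when heated, yet scarcely bind. Tying its helices together far from the motif can greatly improve affinity, possibly by correcting their arrangement.

Likewise, mice deprived of Wnt signals from their vessel lining keep some liver cells that stain for the enzyme activating carbon tetrachloride. Even so, a dose can leave them apparently unharmed, perhaps because activation is too weak. Folding and staining both predict more activity than occurs.

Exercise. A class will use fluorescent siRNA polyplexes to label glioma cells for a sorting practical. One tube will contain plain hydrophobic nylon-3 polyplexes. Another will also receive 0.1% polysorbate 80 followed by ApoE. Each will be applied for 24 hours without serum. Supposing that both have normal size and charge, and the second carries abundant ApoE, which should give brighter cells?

Solution. The evidence describes assembly, while brightness depends on a subsequent event that can fail independently. Normal dimensions match the protein's fold, bound ApoE matches the liver stain, and internalization is the untested function. Choosing the second tube on those grounds risks leaving the class with no bright cells to sort.

The parallels justify doubt, but the answer requires a particular fact. Although polysorbate anchors ApoE on solid nanoparticles and increases its binding here, it cuts polyplex uptake roughly tenfold or more, possibly by destabilizing the complexes in medium. The plain polyplexes should win. To improve on them, omit the surfactant and add ApoE directly at 12.5 µg/mL for one hour. After quenching external fluorescence with trypan blue, expect about 1.7 times the uncoated signal with this hydrophobic polymer, and only a small rise if polyethyleneimine is substituted.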